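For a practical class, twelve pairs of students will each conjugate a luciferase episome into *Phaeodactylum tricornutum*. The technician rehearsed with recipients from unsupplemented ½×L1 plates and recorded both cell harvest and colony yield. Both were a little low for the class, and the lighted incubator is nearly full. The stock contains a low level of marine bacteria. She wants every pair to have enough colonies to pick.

The natural first move is to squeeze in more of the same plates. That takes space and does nothing for the success of each cell.

A pair's colony count is the number of diatoms they mate, n, multiplied by the yield per diatom, q. The number of pairs supplied is the total harvest, T, divided by n. Giving everyone 200 µL at 5 × 10⁸ cells/mL fixes n, so she needs to raise both T and q.

Growth with LB does both, taking T to roughly 2T and q to roughly 2q. The same shelf then supplies twice as many pairs, each expecting about 2nq colonies.

She should make each litre from 10 g agar autoclaved in 450 mL water, adding 500 mL sterile L1 and 50 mL LB at 50°C. Four days before class, she should seed these plates and light them at 18°C.

The few marine bacteria need only a microscope check for overgrowth. Since the gain is not widely tested, she should rehearse with both media, holding n constant.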